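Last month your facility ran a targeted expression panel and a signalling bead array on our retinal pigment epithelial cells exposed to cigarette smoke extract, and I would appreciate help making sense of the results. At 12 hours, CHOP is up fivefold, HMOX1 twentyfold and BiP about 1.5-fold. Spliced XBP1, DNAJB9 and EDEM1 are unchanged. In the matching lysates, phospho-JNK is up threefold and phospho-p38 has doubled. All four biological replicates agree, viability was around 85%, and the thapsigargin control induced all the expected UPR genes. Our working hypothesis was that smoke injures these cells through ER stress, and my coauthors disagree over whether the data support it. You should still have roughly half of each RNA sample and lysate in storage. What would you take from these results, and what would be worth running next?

These results point to oxidative stress, probably with an integrated stress response, and give little support to classical ER stress at 12 hours.

The strong HMOX1 induction fits NRF2 activation, and oxidants readily activate JNK and p38. CHOP is not specific to ER stress, because any of four eIF2α kinases can induce it through ATF4, and only PERK senses the ER. Meanwhile, BiP barely moved and spliced XBP1 and its targets stayed flat, although thapsigargin shows that the cells can respond. An earlier, transient UPR or a response mainly through PERK remains possible.

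I would run the following, starting with the stored material:

- Blot the lysates for PERK, phospho- and total eIF2α, and ATF4, alongside thapsigargin. This is the quickest way to address the disagreement. ATF4 induction without a PERK mobility shift favours another kinase, such as HRI or GCN2. Phospho-eIF2α may already have subsided by 12 hours.
- Test the RNA for NQO1 and GCLM to confirm NRF2 activity, ASNS and TRIB3 for ATF4, and HSP90B1 and PDIA4 for ATF6.
- Collect fresh samples at 1, 3, 6, 12 and 24 hours to catch any missed XBP1 splicing. Use freshly prepared extract matched by absorbance at 320 nm, since potency varies. Blot phospho- and total IRE1 too, because IRE1 can signal to JNK without XBP1 splicing. Evidence for this is mixed and may not apply to smoke, so if phosphorylation rises, check whether IRE1 knockdown lowers phospho-JNK.
- Test what causes the injury using 200 nM ISRIB or 1 to 5 mM N-acetylcysteine pretreatment. Choose an exposure leaving 50 to 70% viability, as 85% gives little room for rescue. Wash out the N-acetylcysteine first, because it directly quenches smoke components.

If ISRIB lowers CHOP or changes survival, knock down PERK, HRI and GCN2 separately to identify the kinase. PERK activation together with protection on knockdown would revive your original hypothesis.

For now, you could write that "smoke extract induced an oxidative stress response and CHOP expression, without detectable IRE1-dependent XBP1 splicing at 12 hours."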